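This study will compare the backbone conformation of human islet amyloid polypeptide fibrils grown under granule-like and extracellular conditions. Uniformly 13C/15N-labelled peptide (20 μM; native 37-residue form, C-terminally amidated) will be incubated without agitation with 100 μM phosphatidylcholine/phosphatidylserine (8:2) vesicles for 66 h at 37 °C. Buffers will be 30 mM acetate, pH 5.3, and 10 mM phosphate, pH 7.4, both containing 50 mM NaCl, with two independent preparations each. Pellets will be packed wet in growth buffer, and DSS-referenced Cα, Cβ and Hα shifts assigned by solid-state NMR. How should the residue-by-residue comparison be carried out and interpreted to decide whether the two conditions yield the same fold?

Chemical shifts respond to charge as well as conformation, so the first consideration is whether measuring at two pH values could mimic a structural change. This peptide has no aspartate or glutamate, and its C-terminus is amidated. Only His18 and, to a lesser extent, the N-terminal amine change protonation appreciably over this range. Direct effects could reach roughly 1–2 ppm for histidine carbons but should be small beyond neighbouring residues. They cannot explain changes extending along a strand, and DSS referencing is essentially unaffected.

Assembly is also slower at pH 5.3, so that pellet could contain membrane-bound peptide that has not yet formed fibrils. Anionic vesicles accelerate assembly, however, and 66 h is probably sufficient. A minor unconverted fraction would mainly cost signal in cross-polarisation spectra, while electron microscopy and β-type shifts would confirm that fibrils are being compared.

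For each preparation, secondary shifts should be calculated from the same random-coil set, allowing for histidine protonation and the Cys2–Cys7 disulfide. Runs of negative Cα, positive Cβ and positive Hα secondary shifts identify strands, conveniently displayed as the Cα minus Cβ secondary shift, with glycines treated separately. The measured shifts should then be subtracted directly between conditions for every commonly assigned nucleus. Linewidths and differences between duplicates set the noise floor, probably roughly 0.2–0.5 ppm for carbon and 0.1 ppm for Hα. Missing or doubled peaks should also be compared. Correlating raw shifts is uninformative because residue type dominates them.

Matching ordered regions and strand boundaries, with differences near the noise floor except around His18 and the N-terminus, would support the same backbone conformation. Reproducible carbon differences above about 1 ppm at several residues elsewhere would indicate distinct structures, with sign changes or altered predicted torsion angles locating backbone rearrangements. If duplicates differ as much as conditions do, polymorphism prevents attribution to the buffer. Close agreement makes a shared fold likely, although identical strand and protofilament packing requires long-range contacts to establish.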